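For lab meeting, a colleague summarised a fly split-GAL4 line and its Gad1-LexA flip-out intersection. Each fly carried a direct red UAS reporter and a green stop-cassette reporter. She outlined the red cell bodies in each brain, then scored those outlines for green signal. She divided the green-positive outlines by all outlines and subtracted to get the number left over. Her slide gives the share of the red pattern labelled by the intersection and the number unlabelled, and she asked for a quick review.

Dividing an intersection count by a parent count, or subtracting it, goes wrong when the intersection includes cells outside the counted parent. That is a risk when the numbers come from separate genotypes with different reporters, because nothing ensures that one set lies within the other.

Here, both colours were scored in the same brain, and a cell entered the count only if it was red. Every cell in her numerator is therefore also in her denominator. Any green cells elsewhere cannot affect either figure. Her arithmetic is valid, and she needs no further crosses to support it.

She should proceed as planned. For each brain, the fraction is the number of red cells that are also green divided by the number of red cells, and the remainder is the red count minus the double-labelled count. She can then present the mean, spread and number of brains, with the genotype. Her wording, "labelled by the intersection" and "unlabelled", describes exactly what she scored, so the slide can go ahead.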